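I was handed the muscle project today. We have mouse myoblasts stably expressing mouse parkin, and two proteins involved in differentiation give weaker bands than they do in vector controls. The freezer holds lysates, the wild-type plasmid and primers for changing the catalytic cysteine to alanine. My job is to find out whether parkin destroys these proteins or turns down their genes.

Those primers are tempting, but what would recovery tell me? Changing that cysteine can cost parkin its repressor activity too. The bands could return under either explanation, and I might credit degradation with a wholly transcriptional effect.

I need a working enzyme kept away from DNA, so I will put a nuclear export signal (NES) on its N terminus. Imaging and fractionation should show a drop in nuclear/(nuclear + cytoplasmic) signal. Poor expression could mimic lost function, so I must titrate wild type to match.

For each normalized band, I will calculate (vector − NES)/(vector − wild type). Near zero points toward repression, while one or more means a cytoplasmic route suffices. Anything between could reflect both, or incomplete export. I also need qPCR on every line, because the separation only counts if the fusion loses any mRNA repression that wild type shows.

Support for this design is thin and comes from human cells. The tag might alter catalysis, and nuclear degradation would fool me. I will therefore follow up with promoter occupancy, binding-site reporters, co-immunoprecipitation and half-lives.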